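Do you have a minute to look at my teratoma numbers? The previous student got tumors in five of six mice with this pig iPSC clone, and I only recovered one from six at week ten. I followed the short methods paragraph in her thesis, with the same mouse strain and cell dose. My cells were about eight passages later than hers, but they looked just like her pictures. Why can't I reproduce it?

I'd first suspect a step missing from that short methods paragraph, though six mice per group leaves some room for chance.

- Ask her, or check her notebook and animal records, about Matrigel, clumps versus single cells, injection site, endpoint and, if the clone is inducible, the mice's dox schedule. Otherwise, use small clumps with ROCK inhibitor in cold 50% Matrigel, injected within 30 minutes.

- If the clone needs dox, even established tumors may shrink without it. Dose until they approach 10 mm, then withdraw, measure daily and harvest within a week.

- Eight passages can change karyotype or transgene expression without changing appearance. Thaw a vial near her passage and inject both stocks in opposite flanks. If only yours fails, switch stocks. If both fail, suspect technique or culture conditions, and test for mycoplasma.

- Unless grafts are shrinking, week ten may be early, so allow 12 to 16 weeks if your protocol permits, and section even tiny nodules.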